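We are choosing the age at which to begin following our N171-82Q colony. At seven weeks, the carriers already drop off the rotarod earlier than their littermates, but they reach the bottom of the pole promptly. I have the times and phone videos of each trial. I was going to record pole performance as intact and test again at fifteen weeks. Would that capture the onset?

Impaired mice can come down sooner than healthy ones. Young N171-82Q mice can do this despite rotarod deficits, as can BACHD mice from 2 to 12 months, which also hurry across beams. Before writing "intact," score your videos for slides and falls, and compare controlled descents separately with a two-sided test. Speed accompanied by extra errors suggests impairment. Make a prediction for each model, age and task: yours may be fast now, with males slow by fifteen weeks. Findings differ across labs, so verify both ages on your own pole.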